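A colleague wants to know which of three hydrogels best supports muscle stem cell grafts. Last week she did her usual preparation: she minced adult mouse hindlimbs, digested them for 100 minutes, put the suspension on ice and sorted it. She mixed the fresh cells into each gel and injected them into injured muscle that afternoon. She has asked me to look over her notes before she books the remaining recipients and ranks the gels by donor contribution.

I would change the isolation before comparing gels. Digestion switches on the stress kinases p38 and JNK, so even uncultured cells survive and engraft less well, and icing them afterwards is too late. Her ranking could partly reflect which gel rescues damaged cells. She should block both kinases from harvest through sorting with 10 µM SB202190 plus 2.5 µM SP600125, using one-tenth strength for harvest and washes. She should digest for 20 minutes, move released cells into ice-cold buffer with both inhibitors, and give the fragments 20 more minutes in fresh digestion solution.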